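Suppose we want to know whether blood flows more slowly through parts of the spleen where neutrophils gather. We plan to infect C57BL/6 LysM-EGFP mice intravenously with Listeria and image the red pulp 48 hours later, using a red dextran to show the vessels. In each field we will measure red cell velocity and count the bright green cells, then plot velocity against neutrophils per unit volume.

That plot would count monocytes as neutrophils, and could blame neutrophils for slow flow around either kind of cell. To see why, follow how the count arises.

A field contains N neutrophils and M monocytes, both expressing EGFP. A brightness threshold admits a fraction p of the neutrophils and a fraction q of the monocytes, so together they contribute a count of C = pN + qM.

For C to stand in for N, you need p close to one and q close to zero. A resting spleen allows this, because its neutrophils are bright and its monocytes intermediate. Once systemic Listeria infection is established, however, the two have similar EGFP levels in the spleen. Then q is close to p wherever you put the threshold, and C is approximately p(N + M). Raising the threshold just gives you fewer cells from the mixture. The quantity measured is therefore the density of myelomonocytic cells, meaning both subsets together.

To claim more, you must find p and q from identities that owe nothing to EGFP.

1. Take spleens from about three uninfected mice and three given your dose 48 hours earlier.
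2. Stain for viability, CD11b, Ly6C and Ly6G. Choose clone 1A8 for Ly6G, since the Gr-1 antibody RB6-8C5 binds both subsets and could inflate their overlap.
3. Among live CD11b-positive cells, gate Ly6G-positive neutrophils and Ly6G-negative, Ly6C-high monocytes.
4. Overlay their EGFP histograms, recorded at the same settings without saturation.
5. If the subsets separate in both groups, choose a threshold for your condition and verify it on the microscope. If they overlap, a neutrophil count needs an additional label.

With only EGFP and dextran in the planned images, count the green cells together and plot velocity against myelomonocytic cell density.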